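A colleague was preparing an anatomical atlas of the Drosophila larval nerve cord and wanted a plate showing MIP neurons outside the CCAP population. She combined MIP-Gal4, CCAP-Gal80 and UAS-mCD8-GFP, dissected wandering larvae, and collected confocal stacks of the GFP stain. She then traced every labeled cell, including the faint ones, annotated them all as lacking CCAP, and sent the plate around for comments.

The annotation is not yet supported, because a green cell may simply contain too little Gal80. CCAP-Gal80 lets some MIP-Gal4 activity through in the ecdysis-initiating CCAP neurons of abdominal neuromeres 1–4, so the atlas could list those cells as a separate type.

She should repeat the cross with Burs-Gal80 or Pburs-Gal80. The same neurons express both bursicon subunits, and these lines suppress MIP-Gal4 there more completely than the line bearing the CCAP name. Pburs has the narrower pattern.

She should also stain for CCAP alongside GFP and inspect each segment against a preparation without Gal80. Properly excluded cells will show peptide alone, and cells belonging on the plate will show GFP alone. This check matters because the evidence for the ranking is qualitative and insertions may differ.

The CCAP/MIP neurons of neuromeres 8–9 are mapped as lacking bursicon and should remain green. She can omit them using the peptide stain, or try CCAP-Gal80 together with the bursicon line, an untested pairing that she would need to verify.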